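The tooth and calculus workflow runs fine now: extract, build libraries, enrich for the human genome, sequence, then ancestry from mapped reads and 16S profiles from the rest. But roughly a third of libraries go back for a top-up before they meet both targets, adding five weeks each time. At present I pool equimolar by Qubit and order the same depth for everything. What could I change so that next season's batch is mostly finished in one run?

I'd split each library before enrichment, capturing one aliquot for ancestry and sequencing the other unenriched for microbes. Whole genome capture can lower the fraction of 16S reads assigned to OTUs even when the 16S proportion holds steady, so your two targets may be working against each other. Where you have both tissues, focus capture on the tooth, since calculus usually contains well under 1% human DNA.

Then allocate depth by need, because equal amounts of library give very unequal amounts of useful data. Screen the unenriched libraries at 1 to 2 million reads each, and the captured ones similarly, measuring human fraction, duplication and assigned 16S reads. Divide each target by its useful reads per raw read, add about 30%, and pool accordingly. Only around 0.1 to 0.2% of shotgun reads are 16S, so 10 to 20 million reads per unenriched calculus library is a reasonable starting budget. If you keep profiling captured calculus, start at twice that and adjust from your screen, since the loss may vary by protocol. Captured dentin may yield too few assigned reads to profile. Estimate human complexity with preseq, treating long extrapolations cautiously.

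Quantify by qPCR with a fragment trace, too. Qubit counts DNA that cannot be sequenced, and adapter dimers take more than their share of a run, so remove those before pooling.

Last season's top-ups will show which change matters most. Too few total reads points to pooling error, while enough reads but few useful ones calls for the split and tailored depth. High duplication means the library is nearly exhausted, so build another from the extract, or re-extract. Low human content with good complexity can justify a second capture round.

If screening would also take five weeks, ask about a small in-house run or a spike-in on someone else's. Failing that, order 1.5 to 2 times the depth for libraries resembling last year's failures, which may cost less than topping up.

Finally, if you aren't tied to 16S, try MetaPhlAn or Kraken2 on the unenriched reads. They use much more of the data, and 5 to 10 million reads usually gives a useful community profile.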